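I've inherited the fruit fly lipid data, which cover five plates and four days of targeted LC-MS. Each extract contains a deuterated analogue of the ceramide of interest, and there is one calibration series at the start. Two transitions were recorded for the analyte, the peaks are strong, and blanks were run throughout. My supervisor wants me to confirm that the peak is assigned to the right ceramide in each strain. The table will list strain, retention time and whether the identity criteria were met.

Four days on one curve makes me pause. If I were reporting amounts, I would want a curve with each plate, since a ceramide's response relative to its labelled analogue can change over such a run. That would distort comparisons between early and late strains.

But this table contains no amounts. The calibration slope never enters an identity check, and these peaks are well clear of the detection limit. I can use our ordinary procedure.

First I'll compare each retention time with that of the deuterated standard in the same injection, allowing for the small offset seen in the calibrators. Then I'll check that both analyte transitions peak together and that their ratio matches the authentic standard within our usual tolerance. Finally, I'll inspect neighbouring blanks for carryover.

I'll mark the passing peaks as consistent with the assigned ceramide, at the structural detail our method can resolve, and review any failures by hand. The existing injections are enough for this job, and nothing needs recalibrating.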